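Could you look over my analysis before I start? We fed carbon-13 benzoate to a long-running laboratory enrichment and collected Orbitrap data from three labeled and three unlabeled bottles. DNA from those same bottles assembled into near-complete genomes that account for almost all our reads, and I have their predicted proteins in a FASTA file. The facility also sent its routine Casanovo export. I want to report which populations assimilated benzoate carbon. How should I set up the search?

Most people would first search the metagenome's proteins with standard decoy control, and that is the right choice for you.

I would be more cautious if missing genomes forced you to turn the Casanovo export into a database. Predictions include same-mass misreadings tailored to your own spectra, which can take matches away from the real peptides while still beating decoys. Later filtering cannot undo that loss, so one starts by admitting only scores above 0.99. Your sequences, though, come from a nearly complete assembly of the same bottles. They were obtained independently of the spectra, so that source of competition is absent and you have no score threshold to optimize.

Here is the plan.

1. Use the full protein FASTA, including proteins from unbinned contigs. Remove exact duplicates while keeping track of their source genomes, add common contaminants, and generate decoys. Leave the facility's export out.
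2. Search with trypsin specificity, up to two missed cleavages, and the tolerances and modifications appropriate to your instrument and preparation.
3. Accept peptides at a 1% false discovery rate, and confirm that identification rates are similar among the unlabeled replicates.
4. Pass the identifications to MetaProSIP. If strong labeling leaves few identifications in the labeled bottles, use aligned control runs as references or remeasure an equal mixture of labeled and unlabeled digest.
5. Check that the controls sit near natural carbon-13 abundance, and use their spread to decide what counts as enriched.
6. Map peptides to your genomes without distinguishing leucine from isoleucine. Give shared peptides to their lowest common ancestor, and require three replicated peptides for each population you report.

For each population, present both the isotope content of its labeled peptides and the fraction of peptide signal that is labeled. A single harvest may not separate benzoate degraders from organisms living on their products, so describe the result as assimilation of benzoate-derived carbon.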